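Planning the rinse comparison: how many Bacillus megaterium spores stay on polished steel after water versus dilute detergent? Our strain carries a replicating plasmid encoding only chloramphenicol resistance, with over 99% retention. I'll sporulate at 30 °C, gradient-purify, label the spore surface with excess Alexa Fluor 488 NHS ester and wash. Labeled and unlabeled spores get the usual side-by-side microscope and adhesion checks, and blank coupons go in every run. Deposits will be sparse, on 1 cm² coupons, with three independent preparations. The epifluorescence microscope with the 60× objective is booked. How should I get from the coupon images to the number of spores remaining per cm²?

I could either count objects or convert total fluorescence into spores. B. megaterium spores are comfortably over a micrometre long, and at 60× a sparse deposit should appear as separate bright ovals. Intensity would bring in differences in labeling, bleaching and reflection from the steel, whereas counting only needs each spore to stand clear of the background. Touching pairs should usually be recognizable by shape.

Could the rinse remove the signal and leave the spore? The NHS ester forms stable amide bonds with surface proteins, so dilute detergent shouldn't strip it, and modest dimming wouldn't alter a count. Dormant spores won't divide and dilute the label either. The plasmid doesn't come into this, because it encodes no reporter or surface protein, and even a spore that had lost it would take up dye. Labeling might change stickiness, but my side-by-side adhesion check already addresses that.

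False objects are the next possibility. Gradient purification and washing should remove most labeled debris and free dye, and polished steel gives a reasonably flat background. The blank coupons will show whether pits or residue ever pass for spores. I see nothing there that calls for another assay.

That leaves sampling. Each field covers a tiny fraction of the coupon, so many will be empty, and those zeros belong in the total. A preset grid across the surface avoids choosing attractive fields. A few hundred counted spores would put the counting error at around five to seven percent, and I can set the number of fields accordingly.

I'll count the spores directly, using the same size and shape rules for both rinses, divide by the total calibrated area imaged in cm², and subtract the blank density. I'll average coupons within each preparation and compare water with detergent across the three preparations, which are my independent replicates. I'm confident this ordinary approach will give the number I need, and I'll use the microscope booking as planned.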